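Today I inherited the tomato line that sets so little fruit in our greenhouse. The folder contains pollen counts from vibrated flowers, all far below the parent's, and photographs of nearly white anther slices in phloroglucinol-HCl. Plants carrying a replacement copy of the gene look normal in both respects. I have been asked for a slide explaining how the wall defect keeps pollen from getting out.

A slide made today might show pollen trapped in anthers that actually open perfectly well. The dye mostly sees coniferaldehyde residues, so these white slices could still be lignified, and aborted pollen would give the same low counts. Does the rescue help? It ties both traits to the gene, but it doesn't make one the cause of the other.

I need to see the openings and the contents first. I'll take three plants each of mutant and parent, section late buds through open flowers, and use toluidine blue to follow stomium rupture and any pollen loss. I'll also Alexander-stain intact anthers, since vibration only samples what escapes.

Purple grains behind a closed or late-opening stomium would justify saying that dehiscence fails. Green, collapsed grains in anthers that open on time would make this a slide about abortion.

For the wall itself, I'll compare autofluorescence in cleared anthers at identical settings, exciting at 405 nm and collecting at 420–530 nm. Retained signal would suggest changed composition, though only chemistry could prove it. For now, my slide says that the cause is unknown.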